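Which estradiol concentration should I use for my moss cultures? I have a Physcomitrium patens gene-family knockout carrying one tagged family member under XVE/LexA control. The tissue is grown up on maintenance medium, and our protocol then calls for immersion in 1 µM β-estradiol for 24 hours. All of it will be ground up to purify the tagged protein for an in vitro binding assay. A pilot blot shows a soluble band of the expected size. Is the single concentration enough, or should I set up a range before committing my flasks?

Go ahead with 1 µM.

Closely spaced doses matter when you want to learn how much activity each developmental process needs. In a moss rescue line, the whole progression from null to nearly normal growth can occur below 1 nM, and a high dose would hide the intermediate states. Your tissue, however, is going into a protein purification. You need only plenty of expression, and you will set the protein concentration yourself in the binding assay.

The ordinary induction goes as follows.

1. Grow enough tissue under your established maintenance conditions, harvesting at the same age as in the pilot.

2. Prepare a 10 mM β-estradiol stock in DMSO or ethanol, whichever your protocol uses. Add 10 µL per 100 mL of medium to give 1 µM, and mix well.

3. Immerse the tissue, breaking up large clumps so that the medium reaches it evenly. Give one small culture the same concentration of solvent alone. It may still contain some tagged protein if your maintenance medium includes estradiol.

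4. Incubate for 24 hours at your usual light and temperature. Treat some untagged moss alongside it for a mock purification.

5. Collect the tissue, blot it dry, weigh it and freeze it in liquid nitrogen.

6. Grind it and extract in cold buffer with protease inhibitors. Clear the lysate and purify through the tag, saving samples of the input, pellet, flow-through and eluate.

7. Check those samples by gel and immunoblot, measure the yield, and include the mock eluate as a control in your binding assay.

The dose that gives maximal expression varies among lines. Some level off far below 1 µM and others need about that much, which makes it a sensible production dose. Since your pilot already gives soluble protein, scale the amount of tissue to the yield you need.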